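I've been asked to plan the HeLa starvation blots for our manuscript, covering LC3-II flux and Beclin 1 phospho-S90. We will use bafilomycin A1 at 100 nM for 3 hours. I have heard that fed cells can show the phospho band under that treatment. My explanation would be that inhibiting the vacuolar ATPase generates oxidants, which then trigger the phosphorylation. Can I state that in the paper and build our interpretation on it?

I can't state the whole chain. This treatment does induce S90 phosphorylation in fed HeLa cells, and the response requires reactive oxygen species, with N-acetylcysteine blocking it. Those points can go in as fact. The inhibited pump is a likely source of the oxidants, but that link is unproven, so I'll write "likely" and rest no conclusion on it.

Whatever the source, a drug-treated fed reference could shrink the apparent starvation response. I'll run fed and starved cells with and without bafilomycin, take flux from the pairs, and judge S90 signaling from the drug-free lanes.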